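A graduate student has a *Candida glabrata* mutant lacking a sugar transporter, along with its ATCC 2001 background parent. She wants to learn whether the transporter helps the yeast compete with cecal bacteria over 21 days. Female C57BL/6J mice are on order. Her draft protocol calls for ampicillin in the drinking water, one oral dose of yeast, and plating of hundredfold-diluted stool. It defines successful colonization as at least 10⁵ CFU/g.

**1. What should she change first, and why?**

She should drop the ampicillin, which disturbs the very competitors that could expose the mutant's weakness. Her threshold must go too, because untreated cecal carriage is around 10³ CFU/g, a hundredfold lower. Even that is uncertain. Support for three-week carriage comes from one facility, while mice elsewhere can clear comparable doses in under a week. The difference is unexplained, so she needs a local pilot with the parent strain.

**2. How should she run and measure it?**

She should house acclimated eight-week-old females in several filter-top cages, on standard chow and plain water from arrival, without antibiotics or immunosuppressants. Each receives a single gavage of 10⁸ cells on day 0, while separately caged controls receive buffered saline.

She then collects individual stools on days 1, 3, 7, 10, 14, 17 and 21, plus ceca on day 21. Weighed samples are homogenized and spread on chromogenic Candida agar, always including undiluted homogenate.

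CFU/g = colonies × dilution factor × homogenate volume ÷ (plated volume × mass in grams).

For 40 mg in 1 mL with 0.1 mL plated, one colony represents 250 CFU/g, her detection limit. A burden of 10³ CFU/g gives about four colonies undiluted and usually none at her planned dilution. Less buffer or more plates will improve sensitivity.

**3. How should she act on the outcome?**

Early positives may only reflect transit. She should accept the model if most mice plateau and stay positive on day 21, with negative controls. She can then compare strains by fraction positive as well as log CFU/g, since the mutant might be cleared.

If the parent disappears, she should check inoculum viability and the detection limit. Should clearance prove real, ampicillin at 1 mg/mL in the water is a fallback, although it no longer tests competition with an intact community.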